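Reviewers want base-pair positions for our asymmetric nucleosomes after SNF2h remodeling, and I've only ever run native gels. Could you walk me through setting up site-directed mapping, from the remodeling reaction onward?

I'd use photocrosslinking from H2B S53C (Xenopus numbering) with 4-azidophenacyl bromide (APB). You'll need to rebuild the nucleosomes with that cysteine, H3 C110A and a different 5′ fluorophore on each strand. Before remodeling, remove reducing agent, label with about 200 µM APB for two to three hours at room temperature in the dark, and quench with DTT.

Remodel about 50 µL of 150 nM nucleosomes under dim light, using conditions that reach your endpoint. Use excess SNF2h, about 1 µM, and map two times severalfold apart, since with limiting enzyme a nucleosome with one defective acidic patch may linger near the center for hours or longer on its way to the far end. Include no-ATP, no-UV and wild-type controls. Stop with excess EDTA and competitor DNA, and save some for a native gel.

Irradiate at 302 or 312 nm, piloting 15 seconds to two minutes. Heat at 70 °C for 20 minutes in 0.1% SDS, then extract with phenol-chloroform. Keep the interphase and organic layer, because the crosslinked DNA goes there. Wash with 1 M Tris pH 8 containing 1% SDS, ethanol precipitate, and cleave in 0.1 M NaOH at 90 °C for 30 to 45 minutes. Neutralize, precipitate and run on an 8% urea sequencing gel beside ladders made with the same labeled primers.

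Cuts fall roughly 53 bases from the dyad. Calibrate on unremodeled 601 and read shifts from both strands, remembering that an off-end octamer can lose one crosslink. If rebuilding is impractical, hydroxyl radical footprinting works on existing end-labeled material, though mixtures are harder to interpret.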